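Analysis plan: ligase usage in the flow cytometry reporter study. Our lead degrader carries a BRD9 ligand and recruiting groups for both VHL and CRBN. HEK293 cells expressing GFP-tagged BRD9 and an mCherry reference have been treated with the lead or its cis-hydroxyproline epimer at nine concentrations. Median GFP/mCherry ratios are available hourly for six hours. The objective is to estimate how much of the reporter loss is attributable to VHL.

The primary comparison will be the unchanged lead in wild-type versus VHL-knockout reporter cells, which requires additional runs. The existing data leave the contribution unresolved. An epimer can accumulate to higher levels and drive enough degradation through CRBN to mask a substantial VHL effect.

Ratios will be background-corrected, normalized to vehicle and fitted to F(t) = 1 − Dmax × (1 − exp(−λt)). For each genotype, we will report potency and λmax, the plateau of λ against concentration, omitting hook-effect doses. Independent clones will guard against clonal artifacts. CRBN knockouts will also be run, and rates will be expressed as approximate shares only if the two knockout plateaus sum to the wild-type plateau.

Exposure will be assessed by CRBN tracer displacement at early and late times spanning the experiment, using R = IC50(live)/IC50(lysed). Matching lysed values with a smaller epimer R will be taken to suggest greater intracellular availability. Evidence for this effect is limited, so we will assume neither its direction nor its size.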